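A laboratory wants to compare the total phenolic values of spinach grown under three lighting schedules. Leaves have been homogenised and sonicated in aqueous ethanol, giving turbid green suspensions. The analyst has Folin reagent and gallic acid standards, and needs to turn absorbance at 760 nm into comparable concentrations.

Let D be the absorbance produced by dissolved reductants, P that produced by reductants associated with particles, and S the apparent absorbance from scattering.

Reading a reacted suspension directly gives D + P + S after blank correction. Centrifuging or filtering before adding reagent removes S but also the source of P, leaving D. Sonication does not guarantee that P is zero.

If the particles react and their colour passes into solution, removing them afterwards leaves D + P. The order follows: resuspend, complete the reaction, filter through 0.22 μm nylon, and read immediately. With standards and blanks treated alike, gallic acid equivalents equal dilution factor × (blank-corrected absorbance − intercept) / slope.

The fraction missed by early clearing is P / (D + P). It can approach a third and varies among samples, so it need not cancel between lighting schedules.

This mechanism is probable rather than proven, and P may include nonphenolic reductants. Estimate the fraction for spinach by assaying halves of one extract per schedule in opposite orders.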